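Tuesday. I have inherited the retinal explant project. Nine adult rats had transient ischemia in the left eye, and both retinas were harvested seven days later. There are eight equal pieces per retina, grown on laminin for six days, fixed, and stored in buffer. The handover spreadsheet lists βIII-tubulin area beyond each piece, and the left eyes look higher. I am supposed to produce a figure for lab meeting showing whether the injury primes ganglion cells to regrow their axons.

Some Müller cells and astrocytes express βIII-tubulin, and more of these glia leave an explant after ischemia. That means I could get this spreadsheet even if both eyes grew identical numbers of axons. My priority is to tell the two sources apart.

I will restain for GFAP and nuclei, then image all the way around each attached piece. To qualify as an axon, a fiber must be thin, continuous, tubulin-positive, and GFAP-negative. Star-shaped cells with tubulin around the nucleus should be easy to reject. Long glial processes worry me more, since they may have no visible nucleus to give them away.

Could I just subtract the GFAP channel? No, axons often follow glia, so I would lose real fibers mostly on the injured side. I need confocal sections wherever they overlap.

Once someone has coded the files, I will count qualifying fibers where they cross a line 200 µm from the edge, checking GFAP at each crossing. I should have five to eight usable pieces to average per retina. The comparison is then left against right within each rat.

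Glia get a separate panel, showing outside GFAP area divided by explant area, along with the number of double-positive cells.

I also want to understand the old numbers. I know of no good estimate of how much tubulin area glia contribute, so I will divide our signal into axonal, glial, and ambiguous parts. If the axonal difference survives both including and excluding the ambiguous part, and the crossings agree, I can claim greater regrowth in culture. That could well happen, though it would not prove regeneration in the animal.

If restaining fails, I will present counts of clearly traceable fibers as provisional. The legend will say that the increased βIII-tubulin-positive area may represent axons, glia, or both.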